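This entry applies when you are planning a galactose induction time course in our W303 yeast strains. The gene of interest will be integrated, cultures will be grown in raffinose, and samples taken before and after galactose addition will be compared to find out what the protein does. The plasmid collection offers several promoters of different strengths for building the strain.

1. Choose full-length GAL1. GALL is roughly 50-fold weaker when induced but leaks more in raffinose, compromising your starting sample.
2. Verify single-copy integration, because extra copies can add background expression.
3. Maintain the strain on glucose, where the promoter is tight. Transfer to raffinose only when preparing to induce.
4. Assess alternatives with a stable fluorescent reporter in your pre-induction medium, since glucose or a degron can conceal leak. Subtract reporter-free background and divide by the corrected, overnight-induced GAL1 signal. Keep GAL1 unless an alternative proves tighter.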